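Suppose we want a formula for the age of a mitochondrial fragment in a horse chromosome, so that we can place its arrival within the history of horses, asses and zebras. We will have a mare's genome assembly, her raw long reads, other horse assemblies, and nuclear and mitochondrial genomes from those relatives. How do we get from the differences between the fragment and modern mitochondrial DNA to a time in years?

Most people would first divide the mare's observed divergence by a rate. To see what that assumes, follow the two sequences from the moment of insertion, t years ago.

They start identical. The mitochondrial segment then changes at rate Vmt and the nuclear copy at Vnuc, about 2.2 × 10⁻⁹ per site per year in mammals. Their Kimura distance, which allows for repeated substitutions, is K = (Vmt + Vnuc) × t. Hence t = K/(Vmt + Vnuc).

Alternatively, reconstruct the group's ancestral mitochondrial genome, of age T. The insertion inherited only the changes made before it left. Among sites differing between ancestor and modern genome, the fraction f where it carries the modern base is therefore about (T − t)/T. Hence t = (1 − f) × T.

Both formulas read greater resemblance to modern mitochondria as youth, and both trust the assembled copy. In pigs, certain insertions are about 2% diverged in some assemblies and about 10% in most, so a proportional age varies about fivefold. Whether this extends to horses remains an open question, but if so, either formula could give much too recent a date.

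One insertion has only one t, which supplies a check. Locate it by its nuclear flanks in many horse assemblies, preferably from different pipelines, and align every copy to the same mitochondrial genome. Agreement lets you proceed, but two or three assemblies are too few, because outliers can agree.

For a copy several points higher in identity, or when assemblies are scarce, make a consensus of that animal's raw reads running from unique flanks into the insertion. The flanks establish their nuclear origin. A more diverged consensus is the first candidate to try dating. A matching one makes the sequence real, though an outlier alone still cannot set t. Lacking reads, favor the widely shared lower identity or call a lone value unverified.

Finally, bracket t by which relatives share the insertion, allowing that fragmented assemblies can miss it. Keep alignments longer than 150 bp outside the control region. Use the ancestral formula up to 10 million years and above 80% identity, use the distance formula otherwise, and report the result with its bracket.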